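Read hastily, weak interferon staining says that sooty mangabey blood cells barely respond to inactivated virus. In fact they respond quickly and stop early. The stain sees only what is trapped after secretion is blocked, so a late block misses the burst.

I also read about pooled screens for factors that make stem cells differentiate. Potent factors act within a day, but their cells then grow slowly and die more often, so late harvests lose strong hits. In both cases, the evidence leaves before anyone collects it.

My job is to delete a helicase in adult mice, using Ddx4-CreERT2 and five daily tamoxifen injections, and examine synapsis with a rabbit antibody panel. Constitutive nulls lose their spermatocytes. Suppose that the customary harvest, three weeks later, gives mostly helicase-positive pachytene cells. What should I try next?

I would again be judging a triggered change from one distant sample, which understates anything that has come and gone. Tamoxifen is my stimulus, and deficient spermatocytes are my vanishing hits. If they die and their precursors arrest, cells that escaped deletion remain, and I would wrongly blame weak Cre. Unlike interferon, though, dying cells can't be held by blocking secretion, so the harvest itself must move.

Spermatocytes can lose a protein within days without dividing. Before raising the dose, I'll sample 0, 2, 4, 6 and 8 days after the last injection, alongside tamoxifen-treated controls. I'll count pachytene cells per tubule and score the helicase-negative fraction. If both fall together, that points to selection. I'll collect on the earliest day when most are negative and counts remain near control values.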